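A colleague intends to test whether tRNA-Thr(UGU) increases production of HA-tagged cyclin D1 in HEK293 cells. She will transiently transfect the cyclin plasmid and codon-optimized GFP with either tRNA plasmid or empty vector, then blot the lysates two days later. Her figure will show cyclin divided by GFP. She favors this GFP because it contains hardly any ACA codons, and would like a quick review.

Quantify cyclin D1 against total protein or a stable endogenous protein, and show GFP as a separate outcome. Despite its shortage of ACA codons, codon-optimized GFP rises when this tRNA is co-transfected into HEK293 cells. Her ratio would therefore shrink any cyclin increase, and would erase it if the two rose equally. She should express each loading-corrected protein relative to its own empty-vector level. Because loading references do not account for plasmid delivery, she should average independent transfections. With those changes to the analysis, the experiment should go ahead.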